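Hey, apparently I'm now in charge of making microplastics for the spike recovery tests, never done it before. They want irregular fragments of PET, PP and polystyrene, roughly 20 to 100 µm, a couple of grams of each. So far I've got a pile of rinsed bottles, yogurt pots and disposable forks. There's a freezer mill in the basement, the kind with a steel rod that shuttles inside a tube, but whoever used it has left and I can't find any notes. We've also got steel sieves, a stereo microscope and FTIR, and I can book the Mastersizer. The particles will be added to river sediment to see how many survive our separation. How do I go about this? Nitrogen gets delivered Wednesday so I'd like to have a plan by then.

The freezer mill is the right tool: grind each polymer separately, sieve, and regrind the oversize. Before Wednesday, check each item by FTIR (pots and forks can be either PP or polystyrene), remove labels, cut into 2 to 5 mm pieces and dry. Find the vials, rods and vial opener, download the manual, and arrange nitrogen training. Have the basement's ventilation and oxygen monitoring checked, because nitrogen can asphyxiate without warning.

- Load about 1 g per small vial, with no liquid nitrogen inside. Use steel vials if available, since polycarbonate can shed fragments.
- Precool for 15 minutes, then try six 2 minute cycles at 10 to 12 impacts per second, with 2 minutes of cooling between.
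- Start with polystyrene, the easiest. PET and especially PP may need several rounds, so prepare about 10 g of each.
- Warm vials before opening, and handle powder in a hood.
- Wet sieve through 100 and 20 µm meshes with ethanol, which reduces static and clinging fines, then dry in covered glass.
- Check shape by microscope, size on the Mastersizer with a little surfactant, and identity by FTIR.

If little passes 100 µm, compare sieve yields from equal loads at 8, 10, 12 and 15 impacts per second before adding cycles. The top rate can give coarser powder, possibly because the rod's stroke is cut short, though plastics may behave differently.

Choose distinctly coloured plastics where possible, so your spikes stand out from those already in the sediment, and run unspiked controls. A milligram contains thousands of particles, so spike from a counted suspension. If PP stays too coarse, buy cryoground powder and sieve that.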